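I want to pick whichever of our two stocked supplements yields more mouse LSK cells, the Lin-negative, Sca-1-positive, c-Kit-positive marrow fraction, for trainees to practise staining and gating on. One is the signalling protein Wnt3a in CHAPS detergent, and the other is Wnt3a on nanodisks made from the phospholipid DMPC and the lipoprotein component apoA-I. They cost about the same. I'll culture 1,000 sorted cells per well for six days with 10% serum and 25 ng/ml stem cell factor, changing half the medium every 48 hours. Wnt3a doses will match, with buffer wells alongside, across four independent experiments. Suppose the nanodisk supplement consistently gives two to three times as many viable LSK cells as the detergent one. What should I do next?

The result would be a count of viable cells falling in the Lin-negative, Sca-1-positive, c-Kit-positive gate after six days. Since the cells are wanted for staining and gating practice, that count is almost exactly the quantity that matters.

The advantage might have little to do with Wnt3a activity. DMPC and apoA-I can alter membrane cholesterol and cell growth, while CHAPS can harm cells, and repeated medium changes maintain exposure to both carriers. Buffer wells would not fully separate these effects. However, each supplement will be used complete with its carrier, so a gain from the lipid or from avoiding detergent supplies just as many practice cells. The choice is the same under each explanation.

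Cultured LSK cells also need not be functional stem cells. Sca-1 can be induced on progenitors, and surface phenotype becomes a poor guide to engraftment after culture. That would undermine a claim about stem cell expansion, but trainees need only live cells that bind the antibodies and fall within the gate. Stem cell factor can lower surface c-Kit through internalisation, yet both arms receive the same concentration, and the cells counted are those that still stain well enough to be gated.

Chance or handling is unlikely to explain a consistent twofold to threefold difference across four independent experiments with equal starting numbers and matched doses. Serum and feeding schedules are shared, and the comparison concerns numbers of viable cells, so a higher percentage in a dwindling culture would not be mistaken for better yield. With similar prices, the higher yield also means roughly half to a third of the supplement cost per usable cell.

Choose the nanodisk supplement and start producing cells for the trainees under the conditions tested. That decision can be made with high confidence on the supposed result, and no further experiment is needed to justify it.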